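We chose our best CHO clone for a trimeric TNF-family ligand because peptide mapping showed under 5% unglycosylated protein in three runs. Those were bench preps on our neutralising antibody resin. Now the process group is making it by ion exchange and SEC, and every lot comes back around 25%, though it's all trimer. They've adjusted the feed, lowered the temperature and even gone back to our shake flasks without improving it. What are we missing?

Your clone has probably always made about 25% unglycosylated protein, and the antibody step hid it in all three runs. Going back to shake flasks changed nothing, which leaves purification as the main difference. A neutralising antibody can favour an epitope that depends on the glycan or the fold it supports, whereas ion exchange and SEC can retain all the trimers. This is worth testing even if the site is far from the epitope, because the subpopulation an antibody captures can differ anywhere on the molecule.

Run a process lot over the antibody resin under your original conditions, then peptide map the load, flow-through and eluate with a mass balance. An eluate below 5% confirms the bias. If the missing protein isn't in the flow-through, strip a little resin with SDS, since it may have stayed bound or precipitated during elution.

Also map crude harvest without purification, using a gel band if necessary. If that reads under 5%, check whether the ion exchange cut discards the more sialylated material, and have both groups analyse one shared sample.

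If the harvest is near 25%, stop adjusting the culture and establish whether that level affects potency, stability or clearance, since a trimer on SEC isn't necessarily correctly folded. If any of these suffers, try a shallower ion exchange gradient or HIC, accepting that mixed trimers will limit resolution and yield. The antibody resin could serve as a polishing step at small scale. Otherwise, rescreen your backup clones on crude harvest, because any ranking made after antibody capture is suspect. Confirm the best ones after ion exchange and SEC, as crude harvest also includes any monomer and aggregate.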